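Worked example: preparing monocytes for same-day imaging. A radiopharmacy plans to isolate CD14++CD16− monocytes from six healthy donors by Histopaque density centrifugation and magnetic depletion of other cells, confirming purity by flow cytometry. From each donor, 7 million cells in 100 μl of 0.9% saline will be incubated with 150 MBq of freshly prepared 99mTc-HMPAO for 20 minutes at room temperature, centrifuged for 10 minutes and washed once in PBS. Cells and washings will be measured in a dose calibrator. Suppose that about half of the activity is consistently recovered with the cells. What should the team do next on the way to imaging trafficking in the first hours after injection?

The team should move on to a small imaging pilot, resuspending the cells and returning them promptly to their own donors after the usual release checks for viability, clumping, label retention and aseptic preparation. A consistent 50% yield is normal for HMPAO and gives about 75 MBq, enough for early gamma camera imaging.

Could the label stop the monocytes from migrating normally? The load is roughly 10 Bq per cell, several times that in routine mixed leukocyte labelling, and may deliver tens of grays over a few hours. That would matter for proliferation or survival over days. However, circulating monocytes do not need to divide to adhere and migrate, these functions are comparatively resistant to radiation, and radiation-induced death generally takes many hours to develop. The labelling chemistry and handling are also much like those used for clinical leukocyte scans, in which cells still reach inflamed tissue. Serious distortion within this short window is therefore unlikely.

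Dynamic imaging should start at injection, followed by static views over about four hours. The expected pattern is transient lung retention followed by spleen, liver and marrow uptake.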